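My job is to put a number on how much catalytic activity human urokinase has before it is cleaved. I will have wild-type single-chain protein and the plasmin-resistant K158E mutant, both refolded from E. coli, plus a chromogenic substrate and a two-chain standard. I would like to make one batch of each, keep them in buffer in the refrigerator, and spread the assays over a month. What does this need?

The month in plain buffer is what I have to change. At about 1–3 µM and 4 °C, this wild-type protein gains roughly tenfold in activity over that time, because two-chain enzyme activates the precursor. I would mostly be measuring the age of my stock.

Can I exempt K158E? No, because its measured activity creeps up too, by about a tenth of the wild type's absolute gain. The cause is unsettled, but with a nearly inactive precursor, even a trace of active enzyme could supply most of my signal.

So both stocks get 10 mM benzamidine. That is a workable precaution, though how much it protects isn't established. Carryover would lower my rates, so I'll remove it by size exclusion and assay immediately, with 100 nM protein and 50 µM S-2444 at pH 7.4 and 37 °C.

The column won't rid me of two-chain enzyme, whose disulfide-linked chains together weigh essentially the same as the precursor. I'll therefore report each rate as an upper limit on the uncleaved protein's activity.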